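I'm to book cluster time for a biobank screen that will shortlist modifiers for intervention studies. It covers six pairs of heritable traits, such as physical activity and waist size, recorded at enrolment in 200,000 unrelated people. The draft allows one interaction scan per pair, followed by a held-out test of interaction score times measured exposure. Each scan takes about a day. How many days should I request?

Before counting, I notice that influence could run either way within these pairs. If an outcome leaves its imprint on an exposure, a product containing that exposure gets credit for predicting what it already holds. Should waist size modify the genetics of activity, our coefficient would be inflated and we could shortlist the wrong trait. Robust errors would leave that coefficient untouched.

So I'll budget for putting each exposure's polygenic score in the product, with the measured exposure staying as a main effect beside the additive and interaction scores. That adds an additive exposure scan, and testing the opposite direction doubles the total. Four scans per pair makes about 24 days if run serially. I'll request that, plus time to confirm that each exposure score predicts its trait, and correct for twelve tests.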